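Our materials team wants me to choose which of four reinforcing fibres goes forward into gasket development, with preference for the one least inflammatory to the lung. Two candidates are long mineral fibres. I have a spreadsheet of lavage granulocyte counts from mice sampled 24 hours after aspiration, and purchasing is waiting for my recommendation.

Before choosing, I need histology of unlavaged lungs at the same dose and 24-hour time point, even if that means another run. Long mineral fibres can give deceptively modest counts, perhaps because congested tissue retains cells, so this spreadsheet could favour the worst candidate. The evidence is slim, but slides will let me check.

I'll have every lobe scored blind for infiltrates, early granulomas and interstitial thickening, then favour a fibre that is low on both readouts. Severe lesions rule out calling any candidate milder. Long-term safety remains a separate question.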